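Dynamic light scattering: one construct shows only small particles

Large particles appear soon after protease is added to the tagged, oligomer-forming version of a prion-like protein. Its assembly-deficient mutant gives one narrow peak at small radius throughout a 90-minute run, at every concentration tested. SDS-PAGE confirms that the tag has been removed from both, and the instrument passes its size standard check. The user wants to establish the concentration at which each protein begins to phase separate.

A monodisperse reading describes a sample only at the moment of measurement. Weakly interacting prion-like proteins can look this way for about 10 hours after cleavage and then form droplets. A 90-minute run therefore leaves the mutant's threshold undetermined, with no lower limit or fold difference.

To fix this, measure both constructs at one shared time, at least 12 hours after adding protease. Reuse the samples only if they have remained sealed. Otherwise, concentrate the tagged mutant so that its series reaches at least 300 µM if possible, add protease, cap the cuvettes tightly at once, and hold the temperature steady. Recheck cleavage on a gel.

Measure again at 24 hours, and keep going if large particles are emerging at lower concentrations, since 12 hours is a provisional figure from one system. Use microscopy to distinguish round droplets from aggregates or fibrils. Quote an apparent threshold between the highest droplet-free concentration and the lowest with droplets, together with the sample age, temperature and buffer.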